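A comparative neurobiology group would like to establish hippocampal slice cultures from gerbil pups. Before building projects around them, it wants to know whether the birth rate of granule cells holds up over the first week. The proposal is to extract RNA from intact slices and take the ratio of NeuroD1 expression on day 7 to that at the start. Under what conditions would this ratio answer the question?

A bulk transcript level can stay constant while the process it supposedly marks collapses. In untreated slices from week-old mice, NeuroD1 mRNA does just that as granule cell production falls by about nine-tenths.

To see how this is possible, write the normalized signal as S = P + M, where P comes from progenitors and young neurons and M from all other cells. The measured ratio is then:

R = (P₇ + M₇) / (P₀ + M₀)

R approximates P₇/P₀ if M is small at both times. It can instead stay near 1 if M grows as P shrinks, as it might if maturing cells failed to silence NeuroD1. It can also stay near 1 if M always dominates, in which case fresh hippocampus could mislead too. Neither explanation has been established.

Doublecortin (DCX) and Hes5 do reveal the decline in mouse slices, though they understate it. Whether gerbil tissue behaves alike needs checking. Since R cannot separate P from M, the check requires an independent measure of production.

1. Collect replicate pools of four to six slices, freshly cut on day 0 and cultured on day 7. A delayed baseline could miss an early fall.
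2. Measure NeuroD1, DCX and Hes5 with primers suited to gerbil. Normalize to ribosomal protein S12, confirming that it is stable, and divide by day 0.
3. Expose separate sister slices to 10 μM BrdU for 48 hours, one set from day 0 and another from day 7.
4. Culture each set for 14 further days, then count BrdU/Prox1 double-positive cells per dentate area.

This comparison can show that a marker misleads, but cannot say why. Flat counts validate nothing, as no marker has been challenged. If counts clearly change and a transcript changes with them, use that transcript for direction in untreated cultures. In every other case, and for any treatment claim, count cells.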